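"The partner still comes down, so the inhibitor does nothing." This reading of a pull-down can be wrong for molecular tweezers, compounds that mask lysines on proteins. Some adhere to the assay beads, which hides real inhibition, possibly by removing free compound or tethering the partner to the resin.

Similarly, falling nicotine readings from consecutive heated-tobacco sticks need not mean falling output. Condensate in the tubing and filter probably soaks up nicotine before it reaches the analyser. In each case, retention by the surroundings can be mistaken for a property of the sample.

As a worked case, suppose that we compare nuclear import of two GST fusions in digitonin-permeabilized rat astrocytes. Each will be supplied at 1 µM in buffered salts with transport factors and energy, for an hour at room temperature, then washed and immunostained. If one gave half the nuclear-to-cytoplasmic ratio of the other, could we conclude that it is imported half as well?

Two different molecules are traversing a matrix presumed neutral to both, although its charged and oily patches may grip them unequally. The remains of the cytoplasm stand in for the resin or sampling line. If one fusion sticks enough to double the cytoplasmic signal, its ratio halves with identical nuclear uptake. The conclusion is therefore unsafe.

Beads can be abandoned and tubing cleaned, but these remnants must stay. Repeat the comparison with 0.01% Triton X-100 in both mixes. In human cells, on sparse evidence, this limits sticking somewhat better than 1% BSA without stopping import or admitting antibodies to nuclei. For astrocytes, run unblocked and 1% BSA samples alongside. Check integrity after the hour by staining for PARP without additional detergent, expecting labelled nuclei only in a 0.25% Triton control. Then compare the fusions in the lowest-background condition that passes, measuring at least 30 cells each.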